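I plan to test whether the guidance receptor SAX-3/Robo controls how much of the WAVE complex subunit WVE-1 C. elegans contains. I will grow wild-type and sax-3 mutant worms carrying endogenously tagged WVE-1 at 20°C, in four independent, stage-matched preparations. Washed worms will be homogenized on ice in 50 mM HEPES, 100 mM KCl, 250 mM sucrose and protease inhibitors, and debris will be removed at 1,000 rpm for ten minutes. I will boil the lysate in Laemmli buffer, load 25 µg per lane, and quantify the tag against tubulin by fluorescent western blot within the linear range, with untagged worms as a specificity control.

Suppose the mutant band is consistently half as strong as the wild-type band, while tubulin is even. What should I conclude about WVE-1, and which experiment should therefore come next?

The band measures WVE-1 that survived homogenization and stayed in the supernatant, which need not be all that the worms contained. My buffer has no detergent, and I discard a pellet before any SDS reaches the sample. At 1,000 rpm, soluble complexes and small membrane vesicles should stay suspended, so ordinary membrane binding would not remove much. But cuticle with attached tissue, unbroken embryos and large pieces of cortex can settle, taking WVE-1 with them. Since WAVE works at membranes and actin networks, and SAX-3 may help position it, a change in location could appear as a change in amount.

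Even tubulin does not exclude this. Microtubules largely depolymerize on ice, so tubulin should extract well whatever happens to the cortex. Loading 25 µg likewise only equalizes what I recovered. The direction is somewhat reassuring, since losing a receptor that recruits WAVE should, most simply, release it and strengthen the band. However, displaced WVE-1 could collect on other structures, and the abnormal anatomy of the mutants could change which tissues break open.

WVE-1 could also be clipped during the native extraction, separating the tag from the full-length protein. Cold and inhibitors make this less likely, though its long disordered region is vulnerable. Other explanations fit poorly. Four independent preparations argue against chance, stage matching against a simple developmental delay, and the untagged worms against a spurious band. Working in the linear range makes the twofold ratio credible, and the endogenous tag avoids differences in transgene dosage.

I can thus be confident that the mutant yields half as much WVE-1 in this extract. A real fall in total protein seems the likelier explanation, but not by enough to justify transcript measurements or degradation assays yet.

Next I will repeat the comparison by disrupting whole, stage-matched worms directly in hot SDS buffer with sonication, loading the lysate without discarding anything. As one check, I will process half of each harvest the original way and blot matching proportions of supernatant and pellet. If the whole-worm signal is still halved, I can conclude that SAX-3 supports WVE-1 abundance. If totals are equal and the mutant pellet holds the difference, I should pursue localization instead.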